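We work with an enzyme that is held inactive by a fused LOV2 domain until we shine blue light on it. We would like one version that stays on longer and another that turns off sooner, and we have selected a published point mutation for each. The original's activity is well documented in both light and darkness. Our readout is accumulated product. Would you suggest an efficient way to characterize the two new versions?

The usual shortcut is to reuse the original's background and scale its shutoff by the published factor, but these mutations often damage the switch itself. Expect increased dark activity in either direction of tuning.

Make several candidates. Assay each alongside the original, illuminated and dark, matching time and temperature. Eliminate those that leak or fail to respond. Then lengthen the gaps between pulses to measure how activity persists in the remaining fusions, anticipating possibly much smaller shifts than published. This advice rests on little evidence, and laboratories differ, so confirm it with your enzyme.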